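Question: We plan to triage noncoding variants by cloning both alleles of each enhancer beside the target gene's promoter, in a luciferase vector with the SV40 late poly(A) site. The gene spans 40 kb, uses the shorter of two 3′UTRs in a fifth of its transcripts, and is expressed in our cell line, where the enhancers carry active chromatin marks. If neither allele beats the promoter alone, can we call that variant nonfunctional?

Best answer: People will ask whether you have the right cells, but the expression and active marks make them a reasonable choice. I'd look at where your vector substitutes a highly efficient part for an apparently inefficient one. A step that already succeeds almost every time cannot get much better, so regulators of that step score as inert.

Here the step is 3′ end cleavage. SV40 processes nearly every transcript, whereas 20% short isoform suggests that your gene's proximal site is weak. Enhancers can raise mature mRNA output by improving cleavage at such sites without increasing transcription. Few examples are established, but if yours works that way, a working allele and a broken one could both read flat, and you would discard a real variant.

You could conclude only "no transcriptional enhancement detected, processing untested". Before dropping a candidate, replace SV40 completely with about 100 bp surrounding the proximal site, keeping its upstream and downstream processing elements. Test no enhancer and each allele with both endings, at equimolar amounts. An allelic difference confined to the proximal site points to processing. Follow it up by editing the endogenous variant and measuring the long-isoform share as well as total mRNA.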